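Yeast imaging can test whether disturbed lipids make a particular protein misbehave. When sphingolipid synthesis is blocked, the membrane-binding protein α-synuclein collects in spots, while soluble fluorescent protein stays diffuse. Give that fluorescent protein a membrane anchor, however, and it forms spots too, because these cells mishandle membrane cargo generally.

Melting assays aim to locate a compound's binding site. If a small gain in heat stability vanishes when one protein domain is removed, that domain seems to hold the site. Yet detergent can do the same, probably by sticking weakly to greasy surfaces.

In both, an ordinary physical property imitates a specific activity.

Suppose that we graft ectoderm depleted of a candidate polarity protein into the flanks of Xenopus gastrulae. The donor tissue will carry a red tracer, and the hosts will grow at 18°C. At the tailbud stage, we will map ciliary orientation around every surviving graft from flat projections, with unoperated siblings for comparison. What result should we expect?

The treated embryos receive both a molecular change and the object that carries it. Whatever that object does by taking up space will be credited to the change.

| Case | Claimed cause | Accompanying burden |
|---|---|---|
| Yeast | α-Synuclein itself | Membrane cargo |
| Melting assay | A binding site | Probably weak sticking |
| Frog | Gene depletion | An imperfectly healed patch |

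We should therefore suspect that some grafts will turn their neighbours even if the gene is irrelevant. In the jellyfish Clytia, a protruding rosette ringed by elongated cells can act as an aboral pole, the end opposite the mouth, and reorient distant cells without any candidate knockdown, probably through strain or altered adhesion. Core polarity knockdowns instead reverse only their aboral neighbours, and a nearby source of the orienting signal Wnt3 masks this.

Frogs may differ, so check with grafts lacking only the knockdown. Because poor healing is intermittent, also inspect every graft in three dimensions, using cortical actin in uncompressed embryos. Flag bulges, rosettes and stretched borders before viewing cilia, and infer gene function only from flush, unflagged grafts.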